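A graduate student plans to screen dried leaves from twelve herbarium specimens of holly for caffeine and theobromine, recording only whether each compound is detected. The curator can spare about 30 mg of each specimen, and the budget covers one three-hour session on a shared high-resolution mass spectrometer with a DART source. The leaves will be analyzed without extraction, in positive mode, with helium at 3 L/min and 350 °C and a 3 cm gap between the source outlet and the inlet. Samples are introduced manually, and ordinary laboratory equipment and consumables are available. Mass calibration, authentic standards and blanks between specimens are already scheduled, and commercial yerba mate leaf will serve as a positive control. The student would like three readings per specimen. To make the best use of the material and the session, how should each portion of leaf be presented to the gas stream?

DART samples what hot gas can release from an exposed surface. Holding a leaf in forceps works well when the tissue is pliable and its compounds are accessible, but holly has a thick, waxy cuticle, and the alkaloids lie mainly beneath it. An old, dry leaf also has no sap to carry them outward, and its surface may bear caffeine from handling. An intact piece could therefore mislead in either direction, and a brittle one may snap and blow away.

Would the controls catch this? Calibration and standards establish that the ions can be recognized, and blanks reveal carryover. Commercial mate, however, is already broken up and rich in caffeine, so it could respond strongly while an intact holly leaf gives a false negative. Theobromine is especially vulnerable because it vaporizes less readily.

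Crushing exposes the interior, reduces the outer surface's share of the signal and makes the three portions comparable. It also creates a new difficulty, because loose powder in helium flowing at 3 L/min can travel straight into the inlet and contaminate later readings. The familiar dipped glass capillary holds a liquid film well, but holds dry leaf poorly, and even a dampened coating may flake as it heats. Tape would add background at this temperature. Fine stainless steel mesh can retain the particles while letting gas through and vapor out.

The student should therefore crush each specimen to coarse grains, shake off the dust, and enclose about 5 mg as a thin layer in each of three flat, crimped packets of clean mesh. This leaves up to half the material in reserve. Each packet is read once, held with forceps across the stream midway along the gap for about 30 seconds. With packets made beforehand, 36 readings at two minutes each, including handling, take 72 minutes and leave ample time for controls.

This should be dependable for appreciable amounts, though traces may still go undetected. The one precaution is to run identically packed mate first, followed by an empty packet, to confirm that both compounds appear and that the signal then clears.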